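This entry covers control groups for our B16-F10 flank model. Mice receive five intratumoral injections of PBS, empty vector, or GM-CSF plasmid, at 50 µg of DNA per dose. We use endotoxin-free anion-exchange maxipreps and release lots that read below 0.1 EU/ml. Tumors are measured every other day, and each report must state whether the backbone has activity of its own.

Reporting an empty-vector delay as a CpG effect may credit the sequence for a contaminant that Limulus testing misses.

1. Extract both plasmids three times with 0.03 volumes of TE-equilibrated Triton X-114, which can remove most of this activity. Each time, mix, ice for 15 minutes, warm to 37°C for ten, spin at room temperature, and keep the top phase.
2. Precipitate with isopropanol, wash, and redissolve to recover injectable DNA.
3. Compare growth with PBS, unextracted vector, and extracted vector, because supporting evidence is thin. Pursue CpG only if the delay remains.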